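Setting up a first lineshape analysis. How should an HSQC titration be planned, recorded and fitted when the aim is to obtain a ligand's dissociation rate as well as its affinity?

Record a titration with well-sampled lineshapes and fit the full 2D spectra in TITAN, which gives Kd and koff together. This works best when koff is within about tenfold of the shift differences in rad/s, typically for rates of tens to several thousand per second.

1. Choose the concentrations. Use 50 to 100 µM 15N protein, ideally no more than about ten times the Kd. For tighter binding, measure Kd by ITC and fix it in the fit.

2. Prepare a concentrated, accurately quantified ligand stock in identical buffer. Check its pH and keep any DMSO constant throughout.

3. Plan 10 to 12 points from apo to at least 95% bound. For 100 µM protein and a Kd of 20 µM, try 0, 0.1, 0.25, 0.4, 0.6, 0.8, 1, 1.5, 2, 4 and 8 equivalents. Keep points where peaks fade, because they carry the most rate information.

4. Record every point with the same HSQC sequence, one your software models, at constant temperature and receiver gain. Aim for acquisition times near 100 ms in 1H and 50 to 60 ms in 15N, with a 1.5 s recycle delay. Log scans and dilution.

5. Process identically in NMRPipe with exponential windows and no linear prediction, so the lineshapes can be simulated faithfully.

6. Fit apo positions and linewidths first, then fit Kd, koff and the bound parameters globally, using 10 or so peaks spanning small and large shifts. Bootstrap the errors and calculate kon as koff/Kd.

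7. Inspect the overlays. Curved paths, extra peaks or broadening that persists at saturation suggest more than two states.

If peaks move without broadening, you may get only a lower limit on koff, so cool the sample, use a higher field or try R1rho. If separate free and bound peaks stay sharp, use ZZ exchange or CEST. A quick pilot with apo, half-bound and saturated samples will tell you which regime you have before you commit much ligand.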